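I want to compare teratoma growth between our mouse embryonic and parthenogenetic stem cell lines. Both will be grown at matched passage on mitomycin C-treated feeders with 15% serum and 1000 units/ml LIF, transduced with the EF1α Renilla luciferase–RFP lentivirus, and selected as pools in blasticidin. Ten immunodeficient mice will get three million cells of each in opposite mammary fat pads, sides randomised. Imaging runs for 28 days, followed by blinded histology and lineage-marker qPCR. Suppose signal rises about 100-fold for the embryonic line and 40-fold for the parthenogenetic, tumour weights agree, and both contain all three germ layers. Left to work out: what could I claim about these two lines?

Renilla luciferase driven by EF1α reports roughly how many viable labelled cells are present, so each graft's fold rise tracks its net expansion and cancels any fixed difference in brightness between lines. Pairing the grafts controls for the host, and tumour weight checks growth independently of the reporter.

Could labelling have changed the cells? To create this gap, it would have to affect one line much more than the other. Both get the same vector and selection, and pools contain many integration sites, diluting the effect of any one insertion. These reporters are generally well tolerated, and formation of all three germ layers shows that both pools kept their differentiation capacity. Labelling is therefore an unlikely explanation.

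Provided the paired difference is consistent across mice, I can claim that both lines are pluripotent by the teratoma criterion, and that this embryonic line grows faster in the fat pad than this parthenogenetic line. Its signal expands about 2.5 times as much over 28 days, equivalent to roughly 6.6 net doublings against 5.3.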